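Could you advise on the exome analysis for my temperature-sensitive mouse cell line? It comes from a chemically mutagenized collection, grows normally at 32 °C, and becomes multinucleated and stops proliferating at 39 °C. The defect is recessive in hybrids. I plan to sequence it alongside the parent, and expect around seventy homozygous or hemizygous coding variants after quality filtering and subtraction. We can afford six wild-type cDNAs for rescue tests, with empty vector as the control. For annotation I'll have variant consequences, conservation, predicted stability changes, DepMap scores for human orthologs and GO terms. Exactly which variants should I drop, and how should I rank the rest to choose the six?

What would I normally expect here? The textbook answer is a destabilizing missense change in an essential protein. That suggests dropping truncations and favouring strong DepMap dependencies.

Do the facts require that? No. Recessiveness suggests loss of function, but it does not show that the mutant protein is heat sensitive. The protein could be absent at both temperatures. Cells might divide without it at 32 °C and need it at 39 °C, when a backup becomes inadequate. The cause could therefore be a null allele in a normally dispensable gene. Would DepMap catch that? Not reliably, since it measures fitness in human cancer lines near 37 °C. I cannot say which mechanism applies, but I think a null is too plausible to discard.

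What is the best clue, then? Multinucleation points to failed cytokinesis or a related mitotic defect. Probably only a handful of your seventy variants affect those processes. That should separate candidates better than predicted stability does.

So what would I drop? Only synonymous changes with no plausible splice effect, and calls that the raw reads show to be artefactual or parental. Keep nonsense, frameshift, splice, start-loss, in-frame and missense variants. Drop nothing for a weak DepMap score.

I would rank first by function. Put cytokinesis genes on top, covering the contractile ring, Rho signalling, central spindle, midbody and abscission. Put other mitotic, cytoskeletal and membrane trafficking genes second, and everything else third. Within each tier, rank by likely damage. Treat clear truncations and essential splice changes as equal to damaging missense changes at conserved residues. Mild changes at variable residues go last. Use stability to order missense variants, and DepMap only to break ties.

Buy cDNAs for the six highest ranked genes with plausibly damaging variants, even if some are nonessential. Score rescue of both growth and nuclear number at 39 °C against empty vector.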